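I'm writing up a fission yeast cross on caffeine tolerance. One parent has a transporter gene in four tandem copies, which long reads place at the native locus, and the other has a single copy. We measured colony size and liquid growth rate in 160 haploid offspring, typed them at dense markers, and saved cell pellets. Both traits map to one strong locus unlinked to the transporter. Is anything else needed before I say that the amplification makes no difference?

Measure transporter copy number in all 160 pellets and test it directly within each genotype at your strong locus. Quantitative PCR against a single-copy gene, calibrated to the one-copy parent, will do. An offspring can inherit the amplified parent's markers yet carry fewer repeats, and such losses pull the marker effect toward zero.

First plot the counts by flanking haplotype to see whether that happened here. Then check that both major-locus alleles occur with low and high counts, as missing combinations limit what you can claim.

Fit trait = a + b × copies + c × genotype + d × copies × genotype, coding genotype as 0 or 1. Report confidence intervals for the two slopes, b and b + d. Keep colony size and liquid growth separate, because the responsive background may differ. Refit with copies as categories to check saturation, and again among amplified-haplotype carriers to separate dosage from linked variants.

Finally, compare otherwise identical clones, including a single-copy one in any responsive background, and recount during the assay. Your statement holds only if these tests exclude a meaningful effect.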